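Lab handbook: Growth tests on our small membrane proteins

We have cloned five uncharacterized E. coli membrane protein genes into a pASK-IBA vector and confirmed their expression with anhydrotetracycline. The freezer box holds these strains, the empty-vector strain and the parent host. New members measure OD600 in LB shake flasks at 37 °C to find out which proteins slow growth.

Each curve reflects both the protein's action and the host's response to an induced vector. Inducer given at inoculation can slow even the empty-vector strain, making a real inhibitor look no worse than its control.

1. Dilute three independent overnights per strain to OD600 0.05, omitting antibiotic for the parent. The parent tests only the inducer and cannot reveal the vector's effect.
2. **Withhold inducer until OD600 0.5.** This matters most, because it helps keep the control healthy.
3. Split into 0.2 µg/mL inducer and solvent, giving each culture its own reference.
4. Read half-hourly for four hours, diluting dense samples to keep readings linear.
5. Confirm that both empty-vector curves coincide, since this timing has limited support. Otherwise, reduce or delay the dose and recheck expression.
6. Because exponential growth soon ends, calculate D = log2(OD at two hours / OD at induction). Subtract uninduced from induced D. A difference more negative than the empty vector's indicates inhibition, though mild effects may be missed.
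7. Check microscopically for filaments, which distort OD.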